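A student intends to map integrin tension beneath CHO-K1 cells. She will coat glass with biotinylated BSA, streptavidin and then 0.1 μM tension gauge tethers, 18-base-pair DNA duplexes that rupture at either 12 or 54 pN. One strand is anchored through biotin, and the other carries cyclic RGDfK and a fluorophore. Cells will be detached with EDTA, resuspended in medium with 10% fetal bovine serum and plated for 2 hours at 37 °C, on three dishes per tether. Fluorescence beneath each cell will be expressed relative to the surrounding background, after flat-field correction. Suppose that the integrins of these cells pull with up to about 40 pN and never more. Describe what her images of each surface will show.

The image reports how much labelled strand remains on the glass. Rupture releases the strand carrying both RGD and fluorophore, leaving a dark mark that accumulates over the two hours. Pulls approaching 40 pN readily open the 12 pN tether but fall below the rating of the 54 pN tether.

Enzymatic cleavage could also remove the dye, even with no force at all. Serum contains nucleases, but these act across the dish, so moderate loss mostly cancels on normalizing to the background. They would have to strip much of the coating to spoil the comparison, which is unlikely for surface-bound duplexes in two hours, though some dimming is plausible. Enzymes from the cells would matter more, because they could make dark footprints on both surfaces. That would require strong local activity, however, and CHO-K1 cells are not specialized degradative cells, while streptavidin is quite resistant to proteases. An otherwise identical duplex lacking RGD, mixed in with a different dye, would reveal any such loss.

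Rupture also depends on how long force is applied, so sustained pulls near 40 pN could open some 54 pN tethers. This could produce faint marks at the most heavily loaded adhesions, but should remove far less dye than on the weak tether.

Finally, breaking the 12 pN tethers deprives cells of their anchorage. Serum adhesion proteins may partly compensate, although the BSA coating limits their adsorption. This mainly changes the size of the footprints, since dye is lost as the cells try to grip.

The 12 pN surface should therefore show distinct dark patches against a bright background, with ratios below one, beneath relatively few, mostly rounded or poorly spread cells. Some patches may remain where cells have detached. The 54 pN surface should support well-spread cells and stay nearly uniform, with ratios close to one and at most faint marks.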